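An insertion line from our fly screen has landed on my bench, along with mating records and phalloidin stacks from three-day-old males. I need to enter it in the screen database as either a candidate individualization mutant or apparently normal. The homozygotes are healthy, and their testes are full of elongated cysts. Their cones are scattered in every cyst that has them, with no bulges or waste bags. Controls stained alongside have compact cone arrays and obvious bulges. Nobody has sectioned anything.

Do I need more data before making this entry? Phalloidin misleads when a reassuring picture is taken as proof of success. Cones can move together and raise a bulge while leaving spermatids in shared cytoplasm, and neighboring cysts can keep the male fertile. If I were about to call this line normal, I would need electron microscopy first.

Here, though, the cones are scattered throughout, and the bulges and waste bags are missing. There is no healthy appearance for a defect to hide behind. The stain's tendency to miss failures gives me no reason to doubt a disruption that it plainly shows. The controls went through the same preparation and look right, so handling is an unlikely explanation.

I will score the stacks in the usual way, recording the fraction of disrupted cone arrays for each male, and enter the line as a candidate individualization mutant with representative images attached. That decision needs no sections. I will leave out any claim of a direct role, since an earlier developmental fault could produce the same picture.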